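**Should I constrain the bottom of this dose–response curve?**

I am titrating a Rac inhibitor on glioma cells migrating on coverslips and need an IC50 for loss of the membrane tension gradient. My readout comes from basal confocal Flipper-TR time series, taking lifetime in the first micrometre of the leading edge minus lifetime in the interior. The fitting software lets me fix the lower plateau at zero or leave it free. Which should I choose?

Change the readout before fitting the curve. Your first micrometre sits in a rim that stays high even with actin arrested, probably because it includes longer-lifetime unattached membrane. Your score can thus stay positive after the gradient has gone.

Instead, fit τ(d) = a − G·d, where d is distance behind the leading edge, over roughly 3–10 µm at every dose. That range is a starting estimate, so check that retracting edges are flat across it. Then obtain the IC50 from G versus dose, fixing the bottom at zero only if actin-arrested cells support that.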